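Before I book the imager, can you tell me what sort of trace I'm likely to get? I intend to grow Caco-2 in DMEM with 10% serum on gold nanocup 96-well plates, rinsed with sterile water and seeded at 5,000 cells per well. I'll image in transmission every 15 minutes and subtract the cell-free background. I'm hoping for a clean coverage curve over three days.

The thing to bear in mind is that your method sees only the underside of the culture. When detection is confined to an interface, a sample counts only to the extent that it occupies that interface, so both its abundance and its grip matter.

You have few cells, and nothing on the gold but what the serum deposits. I'd expect scattered spots and a shallow, uneven rise. You could easily blame unhealthy cells or an insensitive plate when neither is at fault.

Two changes should help. Seed 20,000 cells in 100 µL, because even 10,000 tends to leave the signal sparse. Also lay down polyethyleneimine (PEI), which can attach Caco-2 better, and yield more signal, than bare gold, poly-L-lysine or collagen IV. Use 50 µL of 100 µg/mL per well, blanks too, for two hours at 37°C. Rinse twice with sterile water to clear toxic free PEI, then take the baseline in warm medium. The advantage doesn't appear in everyone's hands, so put bare wells alongside at the same density and measure it yourself.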